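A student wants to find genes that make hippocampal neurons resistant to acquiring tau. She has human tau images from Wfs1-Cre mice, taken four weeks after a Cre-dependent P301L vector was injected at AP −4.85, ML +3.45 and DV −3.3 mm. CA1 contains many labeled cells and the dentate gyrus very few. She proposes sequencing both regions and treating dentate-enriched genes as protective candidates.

1. What would a hasty gene list get wrong?

It would treat low dentate labeling as resistance, when those cells may simply receive little tau. Her dorsal injection favors the route to CA1. With the same driver, AP and ML, lowering the needle to DV −3.7 mm is expected to give dentate tau and weaker CA1 labeling. Her apparently protected region depends on the surgery.

2. What should she do before sequencing?

She should inject a Cre-dependent reporter at each depth, co-stain for Wfs1 and reelin, and locate the axon terminals. This matters because evidence for the shift is sparse and its mechanism unproven. She should then express tau at both depths, classify each injection's center and ventral extent without seeing the hippocampus, and analyze the placements separately.

3. Which result would undermine her premise?

For each subfield, she should count somata with at least twice the signal of negative neurons in the same image and divide by area. If CA1 minus dentate density turns from positive dorsally to negative ventrally, the original dentate sparing cannot be taken as intrinsic resistance.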